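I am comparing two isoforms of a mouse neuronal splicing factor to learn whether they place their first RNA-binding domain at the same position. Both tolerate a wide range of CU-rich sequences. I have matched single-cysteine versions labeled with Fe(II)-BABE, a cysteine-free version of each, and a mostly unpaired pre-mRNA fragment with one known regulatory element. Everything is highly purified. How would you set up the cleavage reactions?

Establish conditions in dilute nuclear extract before comparing the isoforms. With pure components, each can also cut from minor CU-rich sites, blurring any difference at the regulatory element. Competition from nuclear proteins probably reduces that binding enough to compensate for the scavengers they bring.

Combine 0.1 µM heated and snap-cooled RNA with 9% splicing-competent extract in 20 mM HEPES-KOH (pH 7.4), 100 mM KCl, 2.5 mM MgCl₂, 1 mM ATP and 20 mM creatine phosphate. Supply each conjugate at about tenfold excess, testing 0.9 and 1.2 µM. After 30–45 minutes at 30°C, cool the tubes and give them 10 minutes on ice with fresh 5 mM ascorbic acid and 0.025% peroxide. Quench, recover the RNA and perform primer extension.

Express normalized intensities relative to the corresponding mock-conjugated cysteine-free isoform, also in extract. Little evidence exists on how widely extract helps or by how much, so omit it from a parallel series and select the condition with the best repeatable ratios. Before interpreting differences, verify that your variants regulate splicing and that mutating the element eliminates the cuts.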